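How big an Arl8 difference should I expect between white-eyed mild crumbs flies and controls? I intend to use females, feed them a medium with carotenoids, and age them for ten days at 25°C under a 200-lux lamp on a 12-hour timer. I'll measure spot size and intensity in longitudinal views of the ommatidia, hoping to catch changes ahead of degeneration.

Best answer: You may be testing a clearance system while it has too little to do. With little arriving, an inefficient system and an efficient one can look much the same.

This phenotype requires light, probably because rhodopsin turnover gives the lysosomes their cargo. At 200 lux I'd expect little or no difference, which you might mistake for evidence that the allele is harmless at this age. That is an inference, as the lowest effective brightness isn't known.

Keep your timer, but raise the daytime level to 2,100–2,500 lux at the vials. With dark nights, these retinas remain intact for your ten days, and five days is enough. Don't leave that light on continuously, because controls then develop clusters and the contrast disappears. Check for Arl8 rows in controls and sound mutant rhabdomeres with phalloidin. Under those conditions, expect mutant spots to be bigger and brighter, though no more numerous.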